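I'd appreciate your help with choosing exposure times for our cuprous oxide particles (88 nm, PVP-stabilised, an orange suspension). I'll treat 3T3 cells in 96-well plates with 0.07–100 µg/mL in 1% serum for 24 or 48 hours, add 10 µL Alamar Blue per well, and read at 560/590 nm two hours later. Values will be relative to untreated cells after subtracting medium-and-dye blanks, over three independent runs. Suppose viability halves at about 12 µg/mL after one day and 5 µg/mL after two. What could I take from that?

I picture a 3T3 cell just after dosing. It has little serum protein around it to bind copper, and particles begin to reach its surface while others oxidise and dissolve. Over the following hours it takes up particles and dissolved copper, draws down its glutathione and accumulates damage. It is never washed or transferred, so when the dye arrives it is still in the exposed state, and two more hours add little to 24 or 48.

Could the particles produce the reading themselves? Copper(I) might reduce resazurin, an orange suspension can absorb and scatter light, and your blanks contain no particles. However, after a day in warm, aerated medium rich in amino acids, I expect much of the accessible copper(I) to have oxidised. Any dye reduction would also raise apparent viability. Optical loss would need an absorbance of roughly 0.3 to halve the signal, whereas I would roughly expect hundredths from 5–12 µg/mL in a shallow well. Nor would a fixed optical loss readily explain greater potency on the second day. Interference is more credible near 100 µg/mL, where cell-free particle wells would be useful, but it is unlikely to move your midpoints much.

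I also think about the untreated neighbour. In 1% serum it grows slowly but should remain viable for two days. If it keeps dividing while the treated cell merely stalls, the gap widens without further death. That could contribute to the shift, so I would describe the endpoint as loss of viable metabolic capacity, which includes both arrest and killing.

I would take the result as real dose- and time-dependent toxicity in low serum, with the half-effect concentration about 2.4-fold lower after two days. Use 48 hours for the more sensitive toxicity measurement and 24 hours for earlier responses, with doses well below 12 µg/mL if you need mostly healthy cells.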